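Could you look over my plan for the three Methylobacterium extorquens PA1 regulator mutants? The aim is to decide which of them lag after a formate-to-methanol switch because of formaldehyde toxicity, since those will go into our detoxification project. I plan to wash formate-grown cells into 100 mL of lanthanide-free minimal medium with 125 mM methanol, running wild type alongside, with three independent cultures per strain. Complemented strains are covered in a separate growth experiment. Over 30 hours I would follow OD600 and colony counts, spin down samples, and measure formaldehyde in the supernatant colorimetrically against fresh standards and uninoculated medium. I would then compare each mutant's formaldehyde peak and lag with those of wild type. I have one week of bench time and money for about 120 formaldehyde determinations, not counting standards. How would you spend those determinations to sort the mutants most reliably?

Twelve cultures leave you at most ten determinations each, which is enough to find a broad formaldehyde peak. But which pool should you measure? Toxicity depends on formaldehyde in the cells, while the supernatant shows what has left them. A poisoned mutant might overflow, but another might release formaldehyde so readily that it stays normal inside and lags because it is losing carbon. Both could give a high external peak and a long lag, so supernatants alone risk sending the wrong strain into your project.

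I would spend 108 determinations on the twelve cultures, with lysed pellets at six times concentrated within the lag and matching supernatants at three of them. Keep twelve for blanks and spike recovery. Inoculate densely enough that lagging cultures give a measurable pellet, and remove the medium thoroughly before lysis. Convert each lysate reading to an internal concentration using the total volume of cells harvested.

Advance mutants whose internal formaldehyde exceeds that of wild type during the lag, especially if colony counts fall at the same time. Set aside those with normal internal levels and steady counts, however much they release.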